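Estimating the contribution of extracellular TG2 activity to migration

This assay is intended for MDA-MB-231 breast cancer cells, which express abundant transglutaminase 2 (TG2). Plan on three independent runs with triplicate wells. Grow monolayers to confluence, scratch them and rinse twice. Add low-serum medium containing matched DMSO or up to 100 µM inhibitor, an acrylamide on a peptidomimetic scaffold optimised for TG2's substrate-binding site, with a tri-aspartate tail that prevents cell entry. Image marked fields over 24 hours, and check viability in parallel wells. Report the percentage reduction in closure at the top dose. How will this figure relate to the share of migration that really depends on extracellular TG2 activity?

Scratch closure responds to cell movement, with smaller contributions from division and death. If extracellular TG2 activity played no part, treated and vehicle wounds should close alike unless the compound affected something else. Low serum and the 24-hour window limit division, the viability wells would expose toxicity, and the charged tail keeps the compound from intracellular targets.

Other transglutaminases share the catalytic cysteine and could also be inactivated. To distort the figure, however, one would have to be outside the cells, active, sensitive to a scaffold optimised for TG2 and responsible for appreciable migration. TG2 is abundant in these cells, while low serum supplies little factor XIII, so that contribution is probably small.

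Incomplete inhibition could hide a real effect, but irreversible inactivation accumulates with time, and 100 µM is a vast excess over accessible enzyme. Acrylamides react slowly with medium components, so newly exposed TG2 should also be captured. A plateau across the upper doses would support saturation.

The percentage reduction should therefore approximate the share of migration that depends on extracellular TG2 activity under these conditions, provided it is measured before vehicle wounds close. It does not measure TG2's noncatalytic adhesion functions, so a small value would be a credible answer about activity.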